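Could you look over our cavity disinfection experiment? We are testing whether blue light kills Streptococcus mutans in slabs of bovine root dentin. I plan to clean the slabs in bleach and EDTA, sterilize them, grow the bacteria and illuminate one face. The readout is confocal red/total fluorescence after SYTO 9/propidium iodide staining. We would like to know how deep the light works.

Leave out the bleach. Particularly alongside EDTA, it erodes dentin, which can then stain red without bacteria. The color weakens with depth, just as killing by light would, and washing cannot undo the damage.

Prepare the slabs with saline, the briefest sonically activated 17% EDTA exposure that opens the tubules, and an ultrapure water rinse. Evidence for this effect is limited, so also illuminate and stain sterile slabs, imaging them at the same settings and depths. Your scoring should detect almost no dead bacteria there. If background and cells remain inseparable, measure killing by colony counts.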